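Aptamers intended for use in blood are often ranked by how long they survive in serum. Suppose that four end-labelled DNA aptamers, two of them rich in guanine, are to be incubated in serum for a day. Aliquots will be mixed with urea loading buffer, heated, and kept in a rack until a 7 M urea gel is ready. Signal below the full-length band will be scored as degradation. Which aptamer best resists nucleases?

Serum brings salt into the loading sample. With salt present, some guanine-rich strands fold within minutes of cooling and run fast despite the urea, so an intact aptamer could be scored as degraded. Chelate each aliquot with EDTA, ethanol-precipitate the DNA and dissolve it in salt-free 7 M urea buffer. Heat at 90 °C for five minutes and load immediately. Run a portion prepared the original way alongside, with size markers. A fast band that gives way to full-length DNA after desalting points to folding. Rank the four aptamers from the desalted lanes.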